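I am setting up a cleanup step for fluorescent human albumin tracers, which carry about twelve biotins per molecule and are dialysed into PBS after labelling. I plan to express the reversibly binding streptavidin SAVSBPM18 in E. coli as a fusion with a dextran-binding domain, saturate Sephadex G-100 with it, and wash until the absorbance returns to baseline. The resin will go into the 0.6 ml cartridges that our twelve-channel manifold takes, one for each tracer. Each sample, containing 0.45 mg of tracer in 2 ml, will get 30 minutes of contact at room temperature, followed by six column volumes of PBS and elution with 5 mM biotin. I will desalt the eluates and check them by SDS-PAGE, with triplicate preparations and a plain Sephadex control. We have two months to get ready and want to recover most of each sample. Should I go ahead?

The cartridges may hold much less tracer than you intend to load. Each 0.45 mg sample is about 7 nmol of albumin. Even at one albumin per fusion tetramer, you would need around 1 mg of accessible fusion in each 0.6 ml bed, and several times that for efficient capture.

Sephadex G-100 excludes globular proteins above roughly 150 kDa. A streptavidin tetramer carrying four dextran-binding domains probably approaches that size, and it will tend to stick to the first dextran it meets, leaving little room for albumin to follow it inside. Binding may therefore be largely confined to the bead surfaces. With beads around 100 µm across, your bed has a few hundred square centimetres of surface, enough for something like 0.1 to 0.2 mg of fusion. Partial penetration could raise that severalfold, so the estimate is rough, but there is a real risk of losing most of each sample in the flow-through. Saturating the resin or extending contact would not remove that limit, and your manifold rules out a much larger bed.

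Free biotin is a lesser concern because you dialyse after labelling. Twelve biotins per albumin could slow elution through multiple attachments, but 5 mM biotin is a vast excess over the binding sites and should prevent rebinding as each releases. Fusion leaking from the dextran could contaminate the eluates and would survive desalting, which is another reason to prefer a different support.

I would not go ahead on Sephadex. Express SAVSBPM18 without the dextran-binding domain and couple it to NHS-activated 4% agarose at about 5 mg/ml, giving roughly 45 nmol of tetramer per cartridge in pores that admit albumin, with quenched agarose as your blank. Within the first month, run one full 0.45 mg sample and measure fluorescence in the flow-through, washes and eluate, then pack all twelve once most of it comes back.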